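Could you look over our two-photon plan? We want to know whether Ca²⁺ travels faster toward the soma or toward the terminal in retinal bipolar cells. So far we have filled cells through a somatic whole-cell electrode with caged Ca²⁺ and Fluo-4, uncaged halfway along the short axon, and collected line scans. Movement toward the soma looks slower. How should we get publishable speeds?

Repeat the measurement without the electrode. It washes out native buffers and supplies fresh cage, a chelator that probably absorbs Ca²⁺ approaching the soma. This can slow spread severalfold and invent a directional preference, which outweighs knowing your concentrations.

Load Fluo-4 and a cage suited to your laser as membrane-permeant AM esters, rinse, and uncage in unpatched cells. Fit distance against half-rise time in each direction, comparing similar response amplitudes within a loading batch. Report the asymmetry only if it survives in intact cells.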